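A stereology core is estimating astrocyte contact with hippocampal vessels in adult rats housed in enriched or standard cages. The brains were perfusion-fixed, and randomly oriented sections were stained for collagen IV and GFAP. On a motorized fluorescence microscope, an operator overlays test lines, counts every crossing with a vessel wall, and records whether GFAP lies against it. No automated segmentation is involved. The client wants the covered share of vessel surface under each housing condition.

With isotropic sampling, crossings are proportional to surface area. If N crossings exist and K touch GFAP, coverage is K/N.

The operator, however, counts only visible walls. In perfusion-fixed adult rat brain, the stretches most densely wrapped in GFAP often have little collagen IV signal, even in healthy, pepsin-treated tissue. Suppose M crossings go unseen and a fraction m of them touch GFAP. The recorded coverage becomes

v = (K − mM)/(N − M).

Rearranging gives

K/N − v = (M/N)(m − v).

When the unseen walls are the best wrapped, m exceeds v, so counting by eye underestimates coverage just as a mask would. The staining evidence is qualitative, and M/N could differ between housing conditions.

Recovering N therefore requires an independent vessel label. Adding crossings wherever GFAP suggests a vessel would make the denominator depend on GFAP. Check that the new label is unbroken within GFAP sleeves and spares GFAP staining. In mice, tomato lectin can leave vessels unmarked, while fluorescent gelatin can diminish GFAP-positive area. Recount using one fixed contact distance, and tally collagen-positive crossings separately to estimate the bias.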